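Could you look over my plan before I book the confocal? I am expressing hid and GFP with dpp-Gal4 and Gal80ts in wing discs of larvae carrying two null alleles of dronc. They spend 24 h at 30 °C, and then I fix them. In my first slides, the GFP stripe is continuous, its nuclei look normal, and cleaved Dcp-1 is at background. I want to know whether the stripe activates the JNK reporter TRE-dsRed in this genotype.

Your schedule is suitable, so go ahead. The usual worry with a long hid pulse is that cells deep in apoptosis lose their transcriptional reporter and look as though they never activated JNK. In a disc undergoing ablation, I would start with a 6 h pulse and 6 h of recovery for that reason. Your larvae lack Dronc, though, and the intact stripe, normal nuclei and background Dcp-1 agree that apoptosis is blocked. A full day also allows for the reporter's delay of several hours.

Warm your experimental larvae together with dronc mutants that carry the driver and reporter but lack hid. Fix both at 24 h, keep the nuclear and Dcp-1 stains, and use identical confocal settings. Draw the stripe from GFP, measure dsRed inside and outside it, and compare the genotypes with each larva as a replicate.

Read the result in the ordinary way. An increase supports JNK activation without Dronc, while a baseline signal means no detectable reporter induction under these conditions.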